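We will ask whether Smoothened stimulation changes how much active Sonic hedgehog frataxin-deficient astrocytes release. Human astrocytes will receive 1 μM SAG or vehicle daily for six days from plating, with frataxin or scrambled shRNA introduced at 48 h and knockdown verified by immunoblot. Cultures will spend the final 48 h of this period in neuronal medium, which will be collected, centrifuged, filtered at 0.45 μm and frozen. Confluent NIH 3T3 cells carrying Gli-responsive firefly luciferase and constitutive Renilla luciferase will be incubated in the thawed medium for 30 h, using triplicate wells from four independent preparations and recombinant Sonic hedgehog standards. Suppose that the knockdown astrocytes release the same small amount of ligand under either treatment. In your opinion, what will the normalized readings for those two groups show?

Let's follow the ligand from astrocyte to luminometer. Sonic hedgehog is lipid-modified, so some stays on cell surfaces, some pellets with debris, and some sticks to the filter or loses activity on thawing. We could lose a good share of an already small amount, but both groups should lose about the same fraction. What survives binds Patched on the 3T3 cells, releasing Smoothened to drive Gli and firefly luciferase.

Now we ask what else made that journey. We dosed SAG daily for six days, including the final 48 hours, so it is in the medium we collect. It is a small, reasonably stable molecule that stays in the supernatant, passes a 0.45 μm filter and survives freezing. It then activates the reporter cells' Smoothened directly, with no ligand needed.

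Could we lose enough along the way? Cells, protein and plastic will take up some, but SAG is half-maximally active at roughly 3 to 30 nM. Even a 90% loss leaves 100 nM. Its response can fall off at high concentrations, but around 1 μM it remains strongly activating. Renilla cannot correct for real pathway activation, and our standards would simply convert it into apparent ligand.

So we should expect the SAG group to read far above vehicle, probably severalfold or more, with vehicle near baseline, despite equal release. To measure release, we should wash thoroughly and collect without SAG, checking for residual drug with the ligand-blocking antibody 5E1, which leaves SAG activity intact. Cell-free SAG medium processed identically would demonstrate the carryover.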